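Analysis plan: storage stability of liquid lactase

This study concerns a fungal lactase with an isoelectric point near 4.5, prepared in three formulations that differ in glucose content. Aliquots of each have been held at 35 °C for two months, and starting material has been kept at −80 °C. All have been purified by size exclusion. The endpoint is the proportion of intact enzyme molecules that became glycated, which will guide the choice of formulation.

Boronate chromatography will begin with magnesium-free 100 mM ammonium acetate, pH 8.6, because conventional loading at 250 mM can count nonspecifically adsorbed acidic protein as glycated. Since that starting point has narrow support, we will vary the concentration with starting and stored material, minimizing retention of starting material without losing repeatability. Intact mass analysis will verify that little glycated lactase escapes capture. Elution will use 400 mM sorbitol, raised if more increases recovery. Apparent glycation, defined as bound area over total blank-corrected protein area at 280 nm, will be tabulated beside the starting value.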